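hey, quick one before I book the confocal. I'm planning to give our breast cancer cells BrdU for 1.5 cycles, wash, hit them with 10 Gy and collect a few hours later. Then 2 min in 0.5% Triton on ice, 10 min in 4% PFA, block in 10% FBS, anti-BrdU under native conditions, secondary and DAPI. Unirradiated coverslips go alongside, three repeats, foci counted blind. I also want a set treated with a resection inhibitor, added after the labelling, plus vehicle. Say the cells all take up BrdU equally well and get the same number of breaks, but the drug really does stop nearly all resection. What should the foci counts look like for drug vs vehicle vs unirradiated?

If these counts misled me despite clean controls, I would first suspect antibody binding to something other than resected DNA. But BrdU is buried in duplex DNA, and nothing here exposes it: there is no acid, heat or nuclease step, and cold Triton followed by PFA won't appreciably separate the strands. Nonspecific sticking, or signal from mitochondrial DNA, should also appear on the unirradiated coverslips, and a DAPI mask removes most cytoplasmic spots. To hide the drug effect, false foci would have to be nuclear, radiation-induced and about as numerous as real ones, which is unlikely.

I would also consider single-stranded DNA at stalled replication forks, which could increase after irradiation and survive the inhibitor. That may leave some signal in S-phase cells, but it should be modest beside the long resected tracts produced a few hours after 10 Gy.

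So I expect irradiated vehicle cells to have clearly the most foci, roughly tens per responding nucleus, mainly in S and G2, with many G1 nuclei staying nearly blank. Unirradiated cells should have few or none. Drug-treated cells should fall close to that baseline, perhaps slightly above it, because their breaks remain essentially double-stranded and the BrdU stays hidden.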